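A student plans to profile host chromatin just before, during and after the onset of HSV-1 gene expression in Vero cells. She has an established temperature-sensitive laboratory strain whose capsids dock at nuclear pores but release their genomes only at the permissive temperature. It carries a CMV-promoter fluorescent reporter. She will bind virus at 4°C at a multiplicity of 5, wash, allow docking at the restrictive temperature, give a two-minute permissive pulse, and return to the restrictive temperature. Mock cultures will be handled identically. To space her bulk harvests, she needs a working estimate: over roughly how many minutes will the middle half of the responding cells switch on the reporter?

The two-minute pulse suggests that cells might switch on within minutes of one another. Cold binding and washing limit late attachment, while docking at the restrictive temperature lets slower capsids catch up. Provided the block is tight, as expected for an established strain, differences in entry and transport should contribute little. Mock cultures account for the host response to temperature shifts, although they do nothing to sharpen timing.

The question is then whether delivery causes most of the variation in the first place. After release, each genome meets histones, repressive nuclear factors and the transcription machinery, and the outcome depends on the state of that cell. Vero cells lack type I interferon production, but they retain intrinsic repression and differ in cell cycle stage and biosynthetic capacity. A strong CMV promoter does not bypass these differences.

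A multiplicity of 5 also gives unequal numbers of genomes per cell, and a brief pulse may release only some of them, leaving few copies over which to average random activation. Fluorescent protein must then accumulate and mature. A constant maturation delay would merely shift the curve, but unequal expression rates widen it because weak cells cross the detection threshold later. Synchronising nuclear entry may therefore give little improvement over an ordinary infection, with onset spread across hours.

A reasonable working estimate is that the middle half of responding cells will switch on over about 100 minutes, plausibly 60 to 180. The exact figure is a judgement, but an hour or more is considerably likelier than ten or twenty minutes. Harvests about 45 to 60 minutes apart, starting before the pulse, would suit that spread, with each interpreted as a mixture of stages. One live imaging pilot under the exact temperature schedule should fix their placement, allowing for transcription preceding visible fluorescence.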